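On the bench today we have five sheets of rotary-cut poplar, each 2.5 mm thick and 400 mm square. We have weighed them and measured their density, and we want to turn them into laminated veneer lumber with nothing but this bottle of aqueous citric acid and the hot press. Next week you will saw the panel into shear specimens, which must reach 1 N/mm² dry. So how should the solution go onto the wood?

Habit says to coat both mating faces, but in poplar that can cause severe delamination. Spray one face per joint and press it against bare wood. Use 134 g/m² of 50% solution, which means 21.4 g on top of each of our lower four sheets. Dry them for six hours at 60 °C, then press at 180 °C for twenty minutes, in stages peaking at 3 MPa. The acid esterifies the wood's own polymers, so close contact is essential. Why double coating fails is unsettled, since it changes both placement and dose.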